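Two bottles bearing the same name need not do the same chemistry. Take fucosidase, used to detect the sugar fucose by removing it. A preparation from kidney can make fucose-free chains vanish in a combined digest, probably through a trace of another enzyme, and fucose gets overcounted.

Or take the amylase used to measure digestion-resistant starch. Change lots, keeping the labelled activity constant, and a wholemeal's value may double, for reasons still unsettled. Both measurements report on the bottle as well as the sample.

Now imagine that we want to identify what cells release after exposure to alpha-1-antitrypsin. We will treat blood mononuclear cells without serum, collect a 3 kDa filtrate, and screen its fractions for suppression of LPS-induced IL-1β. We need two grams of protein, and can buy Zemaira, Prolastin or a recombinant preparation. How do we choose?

We are offered several sources as though they were one reagent. Choosing on price or purity leaves every unlisted property to chance, just as buying amylase by its units does. We could spend months fractionating a filtrate with nothing to find.

With fucosidase, going recombinant is a sensible escape. Here it guarantees nothing, because the deciding feature is probably the protein's own Cys232. Activity accompanies a free thiol there, as in Zemaira, whose purification includes reduction. Thiol-poor Prolastin and thiol-poor recombinant protein give little or none, although ATP-triggered assays rank the forms oppositely. So buy samples, exchange the buffer, and assay free thiols. Confirm suppression with a thiol-rich lot, and order your two grams from it.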